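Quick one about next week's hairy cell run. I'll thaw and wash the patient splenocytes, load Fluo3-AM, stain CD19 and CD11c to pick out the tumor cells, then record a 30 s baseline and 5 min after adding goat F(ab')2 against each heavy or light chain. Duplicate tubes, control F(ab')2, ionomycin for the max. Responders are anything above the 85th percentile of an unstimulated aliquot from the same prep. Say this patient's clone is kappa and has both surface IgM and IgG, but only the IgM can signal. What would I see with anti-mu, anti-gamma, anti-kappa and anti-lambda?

You're staining CD19, a BCR co-receptor, on live cells, so I did wonder about the stain itself causing flux. That generally takes deliberate cross-linking, though, and ordinary staining does little. Every tube also carries the same stain, and your baseline and control F(ab')2 would show any drift. It couldn't produce a rise timed to one particular anti-Ig, so I'd keep the panel.

You should see flux with anti-mu and anti-kappa, and none with anti-gamma or anti-lambda. Anti-mu cross-links the working IgM, giving a rise within roughly a minute that then eases back over the recording. Anti-kappa binds both the IgM and the IgG, since they share the light chain, and engaging the IgM is enough for a response, though its size may differ. Anti-gamma binds a receptor that can't signal, and anti-lambda has nothing to bind on the clone.

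With your 85th percentile cutoff, the two negatives will read about 15% responders, like the control F(ab')2. Mu and kappa should sit clearly above that, and ionomycin should shift nearly all the loaded cells.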